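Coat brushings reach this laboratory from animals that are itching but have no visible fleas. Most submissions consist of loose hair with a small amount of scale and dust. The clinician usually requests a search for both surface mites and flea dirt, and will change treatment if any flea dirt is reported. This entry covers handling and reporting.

1. Remove hair and bloody crusts, because any blood can stain the test paper.
2. Halve the debris while dry, however clean it looks. The same material cannot serve both tests.
3. Scatter half on white blotting paper, add three drops of water and allow ten minutes' drying. Never omit this step, because microscopy alone often misses traces, probably because a fragment is less conspicuous than its stain.
4. Mount the remainder in liquid paraffin. Scan the whole coverslip in rows at ×40 total magnification, with moderate light and the condenser lowered, for dark red commas or round particles, mites and eggs. The slide catches some dirt that paper misses.
5. Tap the paper from behind so that debris cannot hide reddish halos.
6. Report even one halo or characteristic particle as positive, since scarce dirt may land in only one half. "Not detected" requires two negatives.
7. For paper-only positives, ask about bleeding skin, since some may be false.
8. Request more material if mites remain suspected after a negative slide, because halving leaves less to search.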